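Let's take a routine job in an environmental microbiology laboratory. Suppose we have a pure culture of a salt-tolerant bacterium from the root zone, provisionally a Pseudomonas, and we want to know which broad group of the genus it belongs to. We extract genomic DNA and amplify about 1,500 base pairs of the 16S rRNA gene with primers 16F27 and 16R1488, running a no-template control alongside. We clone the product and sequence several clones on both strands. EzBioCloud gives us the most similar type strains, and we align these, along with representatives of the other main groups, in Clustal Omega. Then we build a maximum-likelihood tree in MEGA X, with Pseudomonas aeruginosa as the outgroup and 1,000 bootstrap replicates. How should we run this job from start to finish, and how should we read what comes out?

The job begins with DNA from a single colony, a product of about 1,500 base pairs and a clean no-template control. After cloning, both strands are assembled and vector and primer sequences trimmed. Individual clones can carry polymerase errors or represent different rRNA operons, but these usually differ at only a few positions, too few to change the broad group. A consensus suffices, with any markedly divergent clone examined separately.

The EzBioCloud matches and group representatives are then aligned, ragged ends trimmed, a substitution model selected and the bootstrapped tree built.

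The outgroup deserves a check because P. aeruginosa lies within the genus. If the isolate is its close relative or belongs to an earlier-branching lineage, the root could mislead about branching order. Rooting does not change the underlying unrooted relationships, however, and adding Cellvibrio would settle such a case.

The plan should work for its purpose. Assign the isolate to the group whose type strains it clusters with, provided the EzBioCloud matches agree and bootstrap support is roughly 70% or better. Report it as Pseudomonas sp. of that group, noting any reclassification. Weak support or a species name calls for rpoD, gyrB or genome sequencing, since even 99% 16S identity does not establish a species.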